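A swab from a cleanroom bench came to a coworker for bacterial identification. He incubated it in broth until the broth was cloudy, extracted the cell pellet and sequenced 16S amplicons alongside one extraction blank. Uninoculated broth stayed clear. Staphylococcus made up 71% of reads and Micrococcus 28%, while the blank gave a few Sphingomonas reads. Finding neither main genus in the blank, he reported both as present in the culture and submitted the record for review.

Skin genera and a lone blank would deserve caution if the swab had been extracted directly. With so little template, reagent DNA arriving randomly at about a copy per PCR can look like a finding while leaving the blank untouched. Here, however, the DNA came from a turbid culture containing many millions of cells. A few stray molecules could not supply 28% of its reads, let alone 71%. His routine check supports the conclusion, which he correctly limited to the culture. The record can be approved as written.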